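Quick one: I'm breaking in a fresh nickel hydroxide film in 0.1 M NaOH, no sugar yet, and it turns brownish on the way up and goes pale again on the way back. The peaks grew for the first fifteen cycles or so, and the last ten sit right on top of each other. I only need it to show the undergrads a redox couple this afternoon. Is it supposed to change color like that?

Yes, that's exactly what it should do. Pale nickel(II) hydroxide oxidizes to brown-black nickel oxyhydroxide on the way up and is reduced again on the way back. The early peak growth is normal activation, and ten overlapping cycles mean the film is ready.

For this afternoon, keep the same potential window, finish on the pale side, and leave it covered in the NaOH. Run two or three cycles just before the students arrive to settle it again.

A white card behind the cell and a slow scan, around 10 to 20 mV/s, will help them match the color change to each peak. Bubbles at the top end are just oxygen, so lower the upper limit slightly if you see many.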